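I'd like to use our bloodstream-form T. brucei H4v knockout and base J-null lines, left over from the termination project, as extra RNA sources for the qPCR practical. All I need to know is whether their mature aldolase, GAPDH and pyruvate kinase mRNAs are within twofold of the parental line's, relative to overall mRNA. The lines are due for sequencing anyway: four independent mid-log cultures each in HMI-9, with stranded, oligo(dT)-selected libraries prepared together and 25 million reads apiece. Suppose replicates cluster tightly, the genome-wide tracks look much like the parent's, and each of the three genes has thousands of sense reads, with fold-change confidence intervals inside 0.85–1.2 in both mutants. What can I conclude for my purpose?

The comparison here is mature mRNA relative to overall mRNA, with a twofold tolerance. What the sequencing counts is fragments of anything captured on oligo(dT) that map to these genes, so I want to know whether something else could be propping up the counts while mature message falls.

Both mutations affect termination, which makes readthrough RNA my first thought. Antisense readthrough would be separated out by the stranded libraries. Sense readthrough should mainly add RNA beyond the ends of transcription units, and tracks resembling the parent's argue against enough of it to distort normalization.

Polycistronic precursors could also contribute sense reads, since a polyadenylated intermediate need not carry a spliced leader. However, trans-splicing and polyadenylation are coupled and fast, and these glycolytic messages are abundant in bloodstream forms. To conceal a halving while the total stayed above 0.85, immature RNA would have to supply about a third of the parental signal. I would expect a processing defect that large to fill in intergenic coverage conspicuously, which does not fit those tracks.

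Nearly identical tandem gene copies will pool their reads, but coding-region primers will pool them too. A uniform change in mRNA per cell would be invisible, but that lies outside a question about relative abundance. Culture density and library batch are poor candidates for hiding a difference, given four independent mid-log cultures, joint preparation and tight clustering. With thousands of reads per gene, counting noise is small beside the margin allowed.

Given those results, I would conclude that mature aldolase, GAPDH and pyruvate kinase mRNAs are within twofold of parental levels, relative to overall mRNA, in both mutants under these growth conditions. I am very confident of that, and would use the lines for the practical without further validation. My only precaution would be to harvest the class material at mid-log in HMI-9, as for the sequencing.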